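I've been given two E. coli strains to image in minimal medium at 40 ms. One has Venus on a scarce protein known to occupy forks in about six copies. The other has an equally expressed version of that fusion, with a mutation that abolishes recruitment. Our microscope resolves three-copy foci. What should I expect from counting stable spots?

Faint spots make me cautious. When a control lacks the whole labelled molecule, the label's own effects count as specific. Unfused Venus can give fork-like foci in about 30% of cells, making comparisons with untagged cells deceptive. That varies between labs, and needs checking locally.

But the error requires a control without the fluorophore, and both my strains carry equal amounts. My comparison already measures that background, with only recruitment removed.

Six copies exceeds our detection limit, so I expect more cells with stable foci in the normal fusion, though the mutant needn't score zero. I'll run the pair as planned, across independent cultures, and attribute a reproducible difference to recruitment.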